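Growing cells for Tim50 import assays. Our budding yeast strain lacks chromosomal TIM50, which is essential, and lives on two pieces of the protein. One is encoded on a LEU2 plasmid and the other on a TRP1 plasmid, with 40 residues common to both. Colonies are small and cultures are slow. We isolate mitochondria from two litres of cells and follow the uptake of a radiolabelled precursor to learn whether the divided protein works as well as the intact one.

Survival selects for Tim50 function, however the cell obtains it. Recombination between the shared sequences can probably rebuild the gene and make one plasmid dispensable, so import looks too healthy.

1. Omit both leucine and tryptophan from every plate, starter, preculture and main culture. Use 0.67% yeast nitrogen base, 2% glucose and dropout supplements at 30°C. This should remove recombinants that lose a marker.
2. Keep this medium for the last overnight expansion too. One night in YPD can bring back full-length protein, whereas unbroken selection can keep it undetectable.
3. Measure the doubling time and allow doubling time × log2(target OD/starting OD) per stage, so that slow growth is in the schedule.
4. Harvest in log phase, alongside an intact-Tim50 control carrying both markers in the same medium, so that conditions match.
5. Immunoblot each preparation beside the control with antibodies recognising both pieces, because some recombinants could keep both markers. Discard any containing full-length Tim50.

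Evidence for such rapid reversion is limited, so let the blot tell you how this strain behaves.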